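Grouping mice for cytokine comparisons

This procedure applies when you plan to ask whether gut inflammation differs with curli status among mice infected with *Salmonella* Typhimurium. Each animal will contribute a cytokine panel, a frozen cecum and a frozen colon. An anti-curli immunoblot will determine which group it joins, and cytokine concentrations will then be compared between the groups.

Give every tissue pellet three rounds of formic acid, freezing and lyophilization before assigning any mouse. One treatment is enough to see subunits from purified curli, but it leaves signal from infected colon at the top of the well, probably because the remaining fibers are too big to migrate. Curli-containing mice could then land in your negative group and distort every cytokine comparison.

1. Pulverize cecum and colon separately under liquid nitrogen, so that each organ has its own result.
2. Boil 50 mg of powder for 10 minutes in 500 µL of 1× SDS sample buffer. Most proteins dissolve, whereas curli do not.
3. Centrifuge for 5 minutes at 25,000 × g. Keep the pellet and rinse it twice with water to remove dissolved material.
4. Working in a fume hood, add 500 µL of 90% formic acid to depolymerize the fibers. Freeze for 1 hour at −80°C, then remove the acid by lyophilizing for 24 hours in acid-compatible equipment. Repeat this entire step twice more.
5. Resuspend in 50 µL of 1× sample buffer and centrifuge for 2 minutes at 25,000 × g to clear debris. Load 20 µL of supernatant without boiling it.
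6. Add a lane of acid-treated purified curli to mark monomer and dimer. Also run identically prepared uncolonized tissue, since staining in wells may be nonspecific.
7. Transfer with the stacking gel and wells in place, so that unmigrated material is retained, and probe with polyclonal anti-curli serum.
8. Score subunit bands as "CsgA detected" and their absence as "CsgA not detected." Flag lanes with signal only in the well as inconclusive.

This extraction does not yield bands in every infected animal, and a wholly blank lane may still come from tissue containing curli. Show the inconclusive mice separately, and present the cytokine results as a comparison by CsgA detection.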